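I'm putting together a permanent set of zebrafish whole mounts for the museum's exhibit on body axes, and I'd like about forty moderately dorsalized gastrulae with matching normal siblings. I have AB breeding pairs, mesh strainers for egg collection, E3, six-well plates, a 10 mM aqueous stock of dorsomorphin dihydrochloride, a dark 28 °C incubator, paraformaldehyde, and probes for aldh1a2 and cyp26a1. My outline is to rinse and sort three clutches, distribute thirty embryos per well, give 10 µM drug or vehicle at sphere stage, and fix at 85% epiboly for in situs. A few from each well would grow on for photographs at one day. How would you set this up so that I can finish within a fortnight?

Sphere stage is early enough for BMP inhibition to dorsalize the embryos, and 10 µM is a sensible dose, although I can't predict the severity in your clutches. Will the embryo actually see the concentration in the well? Dissolving readily says little about getting past the chorion within a few hours. Other inhibitors work on intact embryos, so this part had to be discovered by experiment: the dihydrochloride at 10 µM from sphere tends to dorsalize far less when chorions stay on. Restricted access is only the suggested cause, and the observation rests on limited evidence.

Plan to dose dechorionated embryos. Cross the fish for a day-two spawning, and at three hours give both treatment and control embryos 0.5 mg/ml pronase, stopping as the first chorions collapse. Wash three times and move them, always submerged, onto thin agarose. At sphere, add 5 µl of stock or water per 5 ml of E3, using two wells of each per clutch. One additional drug well with chorions on will show whether removal mattered. Fix at 85% epiboly, photograph siblings on day three and finish the in situs by day seven, leaving a week for mounting.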